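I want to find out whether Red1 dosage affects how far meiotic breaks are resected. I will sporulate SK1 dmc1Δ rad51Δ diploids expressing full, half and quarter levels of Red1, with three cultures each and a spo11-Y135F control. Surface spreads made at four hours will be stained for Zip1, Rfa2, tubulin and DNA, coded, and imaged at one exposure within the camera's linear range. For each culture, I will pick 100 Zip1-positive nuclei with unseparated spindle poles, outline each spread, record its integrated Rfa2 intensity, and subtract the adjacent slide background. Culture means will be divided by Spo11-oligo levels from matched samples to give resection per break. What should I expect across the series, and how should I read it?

Less Red1 should mean fewer breaks, but before dividing by them I need to ask whether all the Rfa2 inside my outline sits on resected DNA. An outline counts protein off the chromatin too, and subtracting slide background will not remove it.

Reasoning stops at that possibility, and the rest comes only from a small body of experimental evidence. Large RPA clumps form in DAPI-poor regions, even without resection, and become commoner as Red1 falls. Their share of the signal is uncertain, and spo11-Y135F could look clean if they require breaks.

I therefore expect intensity per break to rise, but cannot read that as longer tracts, even if tracts really lengthen. I will keep every selected nucleus, score clumps separately, and measure Rfa2 outside them within a chromatin mask whose holes stay unfilled. I will also stain rad50S strains at each dosage, since they make breaks without resecting them. A rise that survives masking, with rad50S near baseline, would suggest more resection without establishing tract length.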